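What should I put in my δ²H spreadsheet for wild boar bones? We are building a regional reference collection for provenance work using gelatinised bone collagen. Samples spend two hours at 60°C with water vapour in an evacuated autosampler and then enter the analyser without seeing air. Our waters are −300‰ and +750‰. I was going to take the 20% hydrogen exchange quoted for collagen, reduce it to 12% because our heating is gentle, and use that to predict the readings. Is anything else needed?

Best answer: Start from about 6%, with roughly 5–10% plausible. Your 12% predicts a 126‰ difference between aliquots given the two waters, whereas you should expect around 60–65‰. You could lose days looking for a fault that does not exist.

Scaling down the 17–25% literature range fails because most of it comes from a different technique. Those samples were equilibrated offline, where re-adsorbed moisture may raise the apparent exchange. Your closed system avoids that exposure.

Make the fraction a calculated column. Run one aliquot of each boar with each water, and divide their difference by 1050α to get f, stating your fractionation factor α. The exchangeable hydrogen has δex = α(δwater + 1000) − 1000, and the value for your collection is (δmeasured − f × δex) / (1 − f). Let your standards determine whether the run worked.

Not every lab finds the same fraction, and the moisture explanation is unconfirmed, so check a handful of your own bones first. Before adding published values, find out how those samples were equilibrated and whether f was measured.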